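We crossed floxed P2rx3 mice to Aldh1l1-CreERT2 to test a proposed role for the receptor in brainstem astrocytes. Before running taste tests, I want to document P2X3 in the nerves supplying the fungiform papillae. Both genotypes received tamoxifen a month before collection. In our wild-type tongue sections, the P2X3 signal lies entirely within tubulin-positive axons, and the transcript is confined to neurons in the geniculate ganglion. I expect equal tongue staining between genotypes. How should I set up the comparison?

The deciding step is to identify which cells supply the stain, and your localization has already done that. The tongue signal belongs to sensory neurons, so your expectation of equal staining is reasonable.

This driver can lower a protein in tongue nerves when Schwann cells make it, because its activity extends to peripheral glia. Deleting P2rx3 in a Schwann cell would not remove the receptor that a neuron makes and sends down its axon. With no glial contribution to lose, you do not need to map Schwann cell recombination for this measurement.

Proceed with an ordinary comparison. Process Cre-positive mice and their Cre-negative littermates together, sample papillae from matching parts of the tongue, and hold the microscope settings constant. Have someone unaware of genotype draw axon masks from the tubulin channel and record P2X3 intensity after background subtraction. Reduce the readings to one mean for each mouse, then plot those means with the estimated group difference and its confidence interval. Preserved staining would be fully consistent with successful induction in the brain.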